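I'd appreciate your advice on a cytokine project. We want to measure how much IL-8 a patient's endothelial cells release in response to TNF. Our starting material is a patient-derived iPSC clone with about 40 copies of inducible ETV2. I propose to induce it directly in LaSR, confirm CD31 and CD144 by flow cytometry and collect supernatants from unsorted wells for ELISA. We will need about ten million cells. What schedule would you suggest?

The usual approach is to induce in a rich medium to keep the cells healthy, but that can leave a large non-endothelial population. In LaSR, it can be around two thirds of the culture, and an ELISA cannot tell you which cells released the IL-8. Directly induced, high-copy clones come out purer in plain DMEM/F12 than in LaSR or mTeSR, and putting insulin into the plain medium reduces their purity.

Your first job is to see whether your clone behaves this way, because the outcome is not consistent from one lab to another. Prepare equally dense, almost confluent wells and induce them in LaSR, plain DMEM/F12 and insulin-supplemented DMEM/F12. After three days, determine the CD31+CD144+ percentage and divide the number of double-positive cells by the number seeded. Drop insulin if it brings the percentage down.

If the results favor plain medium, use this schedule.

On day −1, seed Matrigel-coated plates at 100,000–300,000 cells/cm² to reach near confluence overnight.

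On day 0, begin three days in DMEM/F12 with 1 µg/mL doxycycline as the sole additive. The cultures will thin, and you should let them.

On day 3, check the markers and replate on collagen IV. Feed with hECSR, made from human endothelial serum-free medium plus 2% B-27 and 20 ng/mL FGF2.

By day 5, the culture should be almost entirely endothelial. It will double about three times before slowing.

By day 15, expect on the order of 20 endothelial cells for each stem cell seeded. Starting with a million would give you about a twofold margin.

Commit to this schedule if plain medium raises purity and the yield puts ten million cells within reach. If not, keep LaSR and sort out the endothelial cells before adding TNF.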